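When does finding nothing mean that nothing was there? Small fibrin clots injected into the artery supplying a rat's brain lodge in its vessels, yet can disappear within a day by an unknown route. Next-day sections then resemble a failed injection. Any process that removes evidence before inspection can make success look like failure.

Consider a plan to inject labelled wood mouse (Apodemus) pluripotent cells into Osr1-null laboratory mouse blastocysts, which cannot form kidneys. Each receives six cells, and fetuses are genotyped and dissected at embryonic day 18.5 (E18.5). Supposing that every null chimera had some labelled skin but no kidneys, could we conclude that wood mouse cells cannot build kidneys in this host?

Rescued embryos could vanish as the clots do, though through death and resorption. With rat donors, kidneys form only above roughly 30–40% donor cells in the tail, and such embryos reportedly do not outlive E14.5. Wood mouse cells may have different limits, but a similar conflict would leave only unrescued fetuses, and a capable donor would be dismissed.

To find out, collect at E13.5, when kidneys are visible. Record viability and genotype, measure tail chimerism by flow cytometry, and plot kidney number against it. If early death hides rescue, kidneys should appear at contributions that no E18.5 survivor reaches. If all contributions are low, the test remains inconclusive. Assess later differentiation by culturing the early kidneys on filters in DMEM with 10% serum for five to seven days.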